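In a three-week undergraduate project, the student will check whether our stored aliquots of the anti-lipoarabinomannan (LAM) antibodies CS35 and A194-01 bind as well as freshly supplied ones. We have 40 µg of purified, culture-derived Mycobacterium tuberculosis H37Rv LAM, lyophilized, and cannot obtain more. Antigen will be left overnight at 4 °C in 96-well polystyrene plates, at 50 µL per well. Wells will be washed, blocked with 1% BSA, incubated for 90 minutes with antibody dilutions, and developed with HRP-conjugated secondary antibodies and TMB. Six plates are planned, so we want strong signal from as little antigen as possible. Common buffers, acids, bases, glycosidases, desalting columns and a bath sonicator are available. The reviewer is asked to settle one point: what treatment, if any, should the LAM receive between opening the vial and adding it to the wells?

With only 40 µg, I'm tempted to improve the LAM before coating, so I need to consider what holds it on polystyrene. The glycan is very hydrophilic, and adsorption depends largely on the fatty acids of its phosphatidylinositol anchor. Mild base would break up micelles by removing those chains, but the product would then mostly wash off the plate. Acid would attack the labile arabinofuranose linkages that both antibodies recognize, and arabinanase would also destroy epitopes. Mannosidase might expose some arabinan ends, but both antibodies already bind native H37Rv LAM, so I'd be risking irreplaceable material for an uncertain gain.

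Does it need cleaning up? This is purified culture material, with no serum or urine matrix to release it from. Residual salt will be greatly diluted, so a desalting column would mainly add losses. Aggregation could conceivably make coating uneven, but LAM disperses readily in water and has all night to adsorb, which leaves little reason to sonicate.

Could untreated antigen make a stored aliquot look different from a fresh one? Heterogeneous capping or acylation might favor one clone, but each clone is compared with itself on the same preparation. Coating could vary between plates or days, however, and that would masquerade as a storage effect if stored and fresh antibodies were run separately. The plate layout can deal with that.

Finally, is there enough without enhancement? Six full plates need 28.8 mL. Assuming a fairly typical coat of 1 µg/mL, that uses about 29 µg and leaves 11 µg for pipetting losses and repeats. I'd expect ample signal with HRP and TMB at that level.

I'm confident the LAM should receive no treatment. I'd dissolve it in water in its vial, dilute it in PBS and coat it intact, running each stored antibody beside its fresh counterpart on the same plate.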